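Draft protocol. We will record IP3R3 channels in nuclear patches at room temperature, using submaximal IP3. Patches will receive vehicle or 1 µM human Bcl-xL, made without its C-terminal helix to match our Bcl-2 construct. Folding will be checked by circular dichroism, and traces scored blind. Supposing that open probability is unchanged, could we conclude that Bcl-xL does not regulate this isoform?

Comments. The conclusion concerns a whole protein, but only part of it is tested. Molecules deprived of their usual attachments can lose contacts or positioning, so real interactions fade. A receptor in detergent, for instance, can fail to activate a partner that it activates in lipid, possibly because its shape is distorted.

Your deleted helix is the membrane anchor, and without it you could dismiss a real regulator. For IP3R3 this is a suspicion, but it leaves a negative result inconclusive.

Purified Bcl-xL needs its anchor to inhibit IP3R1, for reasons unproven, although purified Bcl-2 does not. Neither the relative nor a good spectrum justifies the deletion. Please revise as follows.

1. Make full-length Bcl-xL, residues 1–233.
2. Confirm its mass, because bacteria can clip the tail.
3. Verify that it inhibits Bax-driven dye release from liposomes, expecting half inhibition near 20 nM.
4. Compare 0.1, 0.3 and 1 µM with vehicle and the truncation on IP3R3.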